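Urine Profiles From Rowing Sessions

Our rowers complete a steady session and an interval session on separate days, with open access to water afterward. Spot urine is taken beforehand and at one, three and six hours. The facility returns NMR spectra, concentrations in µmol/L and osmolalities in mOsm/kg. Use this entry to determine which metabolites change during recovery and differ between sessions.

Some reported concentrations do not fall when urine becomes dilute. Dividing such a value by an osmolality that drops from 900 to 300 manufactures a threefold rise, and unequal drinking manufactures a session difference. The first two steps matter most.

1. Review assignments and fits in the wateriest samples, because software can fit noise. Tally results under the quantification limit per session and hour, and exclude metabolites from comparisons where they are largely unmeasurable.
2. Graph raw concentration against osmolality on logarithmic axes, expecting a slope near one. Repeat within each session and hour, since real increases can mask dilution. Consider slope uncertainty and assay precision, as no validated threshold exists.
3. Set aside compounds with flat, narrow distributions and record why, because division would distort them.
4. Flag and retain scattered low measurements. Censor nondetects, because a fill-in constant cannot dilute.
5. Divide the remaining concentrations by osmolality to correct for water, giving approximately µmol/mOsm, and model the logarithms.
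6. Revisit any time course resembling 1/osmolality, since the denominator may be driving it.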